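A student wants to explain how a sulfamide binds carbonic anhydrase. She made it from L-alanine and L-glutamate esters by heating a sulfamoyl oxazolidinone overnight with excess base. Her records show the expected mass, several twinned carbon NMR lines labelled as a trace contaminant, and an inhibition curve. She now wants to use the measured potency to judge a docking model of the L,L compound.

Can she assign that potency to the L,L compound?

She cannot yet. The twinned lines suggest diastereomers of identical mass, probably formed through deprotonation by hot base.

What should she measure first?

She should determine their ratio by HPLC, since evidence for such scrambling is sparse and her "trace" might be nearly half.

How can she get a better assay sample?

She should prepare the sulfamoyl chloride using sulfuryl chloride without base, add the partner ester and then triethylamine on ice, and stir for 30 minutes at room temperature. She should verify stereochemical purity before reassaying.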